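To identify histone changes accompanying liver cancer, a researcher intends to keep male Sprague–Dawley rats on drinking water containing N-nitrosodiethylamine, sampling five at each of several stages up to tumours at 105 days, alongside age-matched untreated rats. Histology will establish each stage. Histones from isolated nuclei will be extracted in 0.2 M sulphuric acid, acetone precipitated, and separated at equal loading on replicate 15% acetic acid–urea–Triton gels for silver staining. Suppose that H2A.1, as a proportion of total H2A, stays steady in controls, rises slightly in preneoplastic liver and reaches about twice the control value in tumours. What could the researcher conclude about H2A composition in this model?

Since the rats are still drinking the carcinogen at sampling, you might wonder whether H2A.1 reflects a passing drug response. The timescales argue against that. Nitrosodiethylamine is cleared within hours, whereas bulk H2A in nondividing liver turns over across weeks to months. If H2A.1 started at roughly 30% of H2A, reaching 60% would require at least 40% of the pool to be new, even if all new H2A were H2A.1. Repeated division in a tumour can readily achieve that, but a brief response cannot. The preneoplastic livers have also had weeks of exposure, yet show only a slight rise. Cumulative injury and regeneration could contribute, but the large change tracks tumour formation.

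Silver staining could also distort the ratio, because its linear range is only about tenfold. However, saturation of a strengthening band would usually understate the increase, and a twofold change fits within that range at sensible loading. A short dilution series would confirm the magnitude. Expressing H2A.1 against total H2A in the same lane largely cancels differences in recovery and loading.

You could reasonably conclude that H2A composition shifts towards H2A.1 during carcinogenesis in this model, slightly in preneoplastic liver and about twofold in tumours, and that ageing does not explain it. This is an association, so it does not establish that H2A.1 drives cancer or is independent of proliferation. Adjacent non-tumour liver or a withdrawal group would extend the finding, but the compositional conclusion stands without them.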